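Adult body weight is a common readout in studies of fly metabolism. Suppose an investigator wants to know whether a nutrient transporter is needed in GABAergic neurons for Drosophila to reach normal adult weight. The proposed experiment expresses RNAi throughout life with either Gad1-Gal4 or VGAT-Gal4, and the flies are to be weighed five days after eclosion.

Test the insulin-producing cells (IPCs) directly, and map both drivers, before attributing any weight change to GABAergic neurons. In third-instar larvae, one VGAT-Gal4 line labels these growth regulators, whereas Gad1-Gal4 (Bloomington #51630) does not, and both match GABA staining only in part. Two similar phenotypes can thus have different sources. Adult patterns and other lines require their own examination, so stain UAS-CD8::GFP crosses for Ilp2 and GABA in larvae and at weighing age. This establishes where the drivers are active.

For function, express the RNAi with Ilp2-Gal4, even if insulin signalling appears undisturbed. Because that driver also weakly labels larval nerve cord neurons, repeat with Ilp2-lexA::VP16 and lexAOP-Gal80 to exempt the IPCs. Attempt the same with any broad driver that labels them, although this use has yet to be demonstrated. Verify protection by staining for the transporter, and weigh each sex against no-RNAi and no-LexA controls.

Recovered weight implicates IPCs, while a persisting deficit calls for mapping the driver's other cells. Reserve "GABAergic" for a requirement traced to the GABA-positive subset, and otherwise use the driver's name.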